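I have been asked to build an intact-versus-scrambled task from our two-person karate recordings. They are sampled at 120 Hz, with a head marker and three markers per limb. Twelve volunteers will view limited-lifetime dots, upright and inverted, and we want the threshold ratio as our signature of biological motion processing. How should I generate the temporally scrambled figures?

I am free to decide what the foil keeps from the original, and that determines what the task measures. Disabling a perceptual ability should hurt a comparison only if that ability was helping to tell the two things apart.

My first instinct is to slide whole limbs against each other, since that sounds configural. But a fighter assembled from properly moving limbs probably still passes for a person, and inversion would then blur both choices similarly. Whatever the explanation, that scheme gives a ratio near one, and we would lose our signature.

So I will break the timing inside the limbs. All figures get three randomly chosen limbs and no head. For a segment of duration S, about 1.5 seconds, and strength k, I will draw three offsets between −kS/2 and +kS/2. Every limb receives those same three, newly shuffled among its joints. I will staircase k separately for each orientation, flipping both alternatives on inverted trials, and fit 75 percent correct thresholds. The inverted threshold should be about double the upright one.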